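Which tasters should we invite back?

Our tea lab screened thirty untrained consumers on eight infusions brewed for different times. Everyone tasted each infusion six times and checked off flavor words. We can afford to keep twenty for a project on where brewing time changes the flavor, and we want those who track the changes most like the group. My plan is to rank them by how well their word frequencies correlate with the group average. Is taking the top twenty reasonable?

Change the score before choosing a cutoff. Your ranking rewards popular wording. Someone who starts ticking "drying" exactly when most start ticking "astringent" could be dropped despite tracking the same change. Centering each word doesn't help, because that person's signal remains in another column.

For each taster, build an infusion-by-word table of proportions. For every pair of infusions, sum the squared differences across words and take the square root. This gives 28 distances, excluding self-comparisons. Divide them by that taster's maximum. Then correlate each taster's distances with every other taster's, and rank people by their mean correlation.

Before rejecting anyone, correlate their distances from two random halves of their tastings and estimate reliability as 2r/(1+r). A reliable taster with low agreement may really perceive the teas differently. Check also whether one weak-versus-strong divide drives the ranking, by recalculating within those groups.

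This approach is not well validated as a screening tool, so ask borderline candidates to rate differences between pairs directly and see whether the ratings match their distances.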